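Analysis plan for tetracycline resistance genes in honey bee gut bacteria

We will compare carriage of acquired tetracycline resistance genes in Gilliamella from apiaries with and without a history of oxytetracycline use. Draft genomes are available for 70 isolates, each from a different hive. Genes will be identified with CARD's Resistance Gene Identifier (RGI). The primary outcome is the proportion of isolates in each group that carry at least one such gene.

Counting only Perfect and Strict hits is conventional, but a close variant can fail RGI's bitscore cutoff, erasing carriage wherever that variant predominates. We will therefore specify `--include_loose` and assess all homolog hits by identity (at least 80%), length (80–120% of the reference) and alignment across most of the reference. As these limits lack validation, we will check them against the identity distribution. Every genome will also undergo ResFinder screening, with imperfect matches included. Carriage will require an intact gene supported by both tools or, where they conflict, by direct alignment.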